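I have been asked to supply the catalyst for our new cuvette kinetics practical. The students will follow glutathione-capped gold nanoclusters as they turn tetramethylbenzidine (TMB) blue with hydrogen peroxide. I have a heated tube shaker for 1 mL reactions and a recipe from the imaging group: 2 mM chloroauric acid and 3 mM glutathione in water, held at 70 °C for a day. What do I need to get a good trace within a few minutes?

That mixture will sit near pH 2, which suits luminescence. I need catalysis, and growth at pH 10 should make the clusters roughly thirty times more active with little change in size or ligand content. So I will include 14 µL of 1 M NaOH in each 1 mL reaction and confirm pH 10 before heating. The cuvettes must still be near pH 3, because the color reaction slows at neutrality. The evidence for this gain is limited, so I will leave one tube unadjusted and compare initial slopes at equal gold concentration.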